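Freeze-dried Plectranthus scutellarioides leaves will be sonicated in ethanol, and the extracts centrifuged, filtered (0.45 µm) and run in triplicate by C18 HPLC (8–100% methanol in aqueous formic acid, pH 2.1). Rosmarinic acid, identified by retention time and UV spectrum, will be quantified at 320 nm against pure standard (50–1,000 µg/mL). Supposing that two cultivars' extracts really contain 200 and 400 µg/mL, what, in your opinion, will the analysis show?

Let's ask what differs between a vial of extract and a vial of standard. The extract carries other leaf compounds, and any that co-elute and absorb at 320 nm will add area. That needn't cancel between cultivars. To shift the lower result by 10%, though, we would need the equivalent of 20 µg/mL hidden under the peak. Rosmarinic acid is normally the dominant phenolic in coleus, the gradient separates it from most sugars, pigments and smaller acids, and a substantial flavonoid contribution would distort the spectrum. A related caffeoyl compound could escape that check, but it would have to be both abundant and coincident, which is unlikely.

The injection solvent may differ too. Ethanol can broaden peaks in a run starting at 8% methanol, but with ordinary small injections this well-retained compound keeps its area. Both sample and standard are detected in the same acidic mobile phase, so their absorbance per molecule matches, and filter losses from ethanol at these concentrations should be negligible.

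Both values sit comfortably inside the calibration range, so we should read close to 200 and 400 µg/mL, probably within roughly 5%, and see a clear twofold difference between the extracts.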